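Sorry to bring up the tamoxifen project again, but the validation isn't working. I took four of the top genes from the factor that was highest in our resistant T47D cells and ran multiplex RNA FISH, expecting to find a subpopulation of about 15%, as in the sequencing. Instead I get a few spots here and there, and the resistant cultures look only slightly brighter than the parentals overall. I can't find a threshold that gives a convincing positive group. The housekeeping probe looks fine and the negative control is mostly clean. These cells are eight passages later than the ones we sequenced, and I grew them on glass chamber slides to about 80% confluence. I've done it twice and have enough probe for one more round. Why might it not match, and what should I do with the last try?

My best bet is that the factor is a gradient, and the 15% reflects where the cutoff fell. That would fit your slight overall increase. Before using more probe, plot those four genes' summed expression in the sequencing data. A smooth tail means there is no separate group to find.

There are four other candidates, likeliest first:

- The genes may be too weakly expressed, since top loadings needn't mean abundant transcripts, and a bright housekeeping probe doesn't prove sensitivity. Check their raw counts and, if low, acquire z-stacks at 60x.
- The state may have faded with passage, glass, density or altered tamoxifen exposure. Compare early and current cells by qPCR, on plastic and glass, and use whichever condition restores it.
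- The factor may reflect dissociation stress. If FOS, JUN and heat shock genes dominate, choose another factor.
- The factor may gather cells that each express different genes, so no four would mark them all. That's untested in tamoxifen resistance, but if it lacks pathway enrichment, compare coexpression and cell-cell similarity in its highest-usage cells with coherent programs and shuffled-data factors, matching depth.

For the last round, thaw cells near the sequenced passage, match the original medium, dosing and density, and proceed only once qPCR shows a difference. Run early resistant, late resistant and parental cells together. Count spots in at least 500 cells each, combine the four genes into one score, and check whether they rise in the same cells. If the sequencing points to variability, compare each gene's distribution instead of seeking one positive group. Sample fields widely, since positives may sit in patches.

If qPCR shows nothing, save the probe and test any RNA left from the original cultures.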